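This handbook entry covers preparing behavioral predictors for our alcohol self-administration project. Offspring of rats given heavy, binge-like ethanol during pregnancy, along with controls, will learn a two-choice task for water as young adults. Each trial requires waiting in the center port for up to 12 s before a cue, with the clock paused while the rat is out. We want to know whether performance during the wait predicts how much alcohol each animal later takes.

In this task, prenatal exposure shows up as extra withdrawals from the center port followed by returns, with no clear increase in premature reward-port entries. At holds beyond 4 s, expect about a third to a half more than in controls. A prediction model built on entries alone would omit the behavior that distinguishes the groups.

1. **Specify two main measures before self-administration begins.** Keep withdrawals and entries separate. Withdrawals are several times more common and would dominate a sum, while entries can reveal a sex difference that withdrawals miss.

2. **Remove correction trials.** These follow errors, so including them would give error-prone rats a different mix of trials.

3. **Score the timestamps.** Count a withdrawal when the rat leaves before the cue and comes back without entering a reward port. Count pre-cue reward-port visits as entries. Divide each total by that rat's retained trials so that animals are comparable.

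4. **Fix any split by hold length now.** Dividing at 4 s is workable, although it has no demonstrated advantage over pooling. Long holds give a wider absolute gap, but also more time to withdraw.

5. **Use one outlier rule.** Capping only withdrawals could make them look like the better measure.

6. **Compare the standardized exposure effects directly, allowing for litter.** Littermates are not independent, and one significant result beside a nonsignificant one does not establish a difference. Call withdrawals more sensitive only if they separate the groups clearly better.

7. **Label the withdrawal variable “hold breaks.”** Without video or activity records, abandoned impulses cannot be told from restless bobbing.

8. **Test prediction separately.** A measure that tracks exposure need not forecast drinking, so check it on litters left out of model fitting.

For this project, enter both hold breaks and premature entries into the intake model, account for exposure, sex and litter, and report both whatever they predict.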